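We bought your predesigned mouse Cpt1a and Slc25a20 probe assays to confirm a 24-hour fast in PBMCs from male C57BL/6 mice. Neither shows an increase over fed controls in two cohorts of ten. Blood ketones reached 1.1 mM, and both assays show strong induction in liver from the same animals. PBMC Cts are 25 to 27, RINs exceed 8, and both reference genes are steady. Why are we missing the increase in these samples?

Most likely there is little or no increase to detect. Your ketones and liver results confirm both the fast and the assays, and your PBMC quality checks are sound. These PPARα targets are established fasting markers in human PBMCs, but can stay flat in mouse PBMCs after a 24-hour fast, and Plin2 can even fall.

Cell composition could also mask a response. Fasting moves monocytes and lymphocytes out of mouse blood, so you are comparing different mixtures. Less likely, a small induction could fade during a long isolation, or be narrowed by controls that have eaten little since lights on.

I wouldn't run a third identical cohort. First, test your remaining cDNA for Srebf1, Insig1 and Scd1, which should drop as falling insulin turns down the SREBP-1 pathway. These patterns vary between labs, so check that the drop holds in both cohorts. Run Cd19, Cd3e and Csf1r as a rough check on composition. Pdk4 and the glucocorticoid target Fkbp5 are backup markers, bearing in mind that Pdk4 may be barely detectable and Fkbp5 also responds to stress. If the lineage markers shift, use sorted cells next time, collecting both groups early in the light phase and lysing promptly.

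If you only need to confirm the fast, report ketones, liver induction and any weight records. Present the PBMC Cpt1a and Slc25a20 fold changes with confidence intervals as a replicated negative result.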